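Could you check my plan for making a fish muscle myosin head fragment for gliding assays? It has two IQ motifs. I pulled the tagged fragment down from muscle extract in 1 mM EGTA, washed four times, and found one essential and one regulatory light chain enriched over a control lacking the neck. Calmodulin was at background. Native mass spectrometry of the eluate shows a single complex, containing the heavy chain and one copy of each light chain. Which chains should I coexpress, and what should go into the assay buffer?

Coexpress the heavy chain with the essential and regulatory chains that you identified, and purify the complex as usual. Your pulldown can be taken at face value.

A list of enriched proteins misleads when some IQ sites lose their partners during washing. Calmodulin can disappear this way in EGTA, leaving a tightly bound chain to look like the only partner of a partly bare neck. That possibility calls for a parallel calcium pulldown and add-back titrations. Your washed complex, however, carries two light chains on two motifs. Both sites are still filled, so there is no vacancy for a lost partner to explain.

Use affinity purification followed by size exclusion to remove unbound light chains. Confirm that the recombinant complex has the expected mass, with one copy of each chain. Then attach it to the coverslip through its tag and measure gliding in your standard EGTA motility buffer with ATP. Nothing in these data gives you a reason to add calmodulin to the cultures or the buffers.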